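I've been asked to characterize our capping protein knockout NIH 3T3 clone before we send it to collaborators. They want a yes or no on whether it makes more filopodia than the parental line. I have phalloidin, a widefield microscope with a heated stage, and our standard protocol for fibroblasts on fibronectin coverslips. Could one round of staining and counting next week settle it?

A quick count on fibronectin would have me telling them "no" about cells that make filopodia readily. That coating masks the phenotype in NIH 3T3 knockouts. I would see cells crowded with stress fibers, with more and bigger focal adhesions than the parental line, and miss the numerous filopodia they form on bare glass or poly-L-lysine. Counting more cells would only make me more confident of the wrong answer.

Perhaps strong spreading tightens the membrane too much for filopodia to push out, or perhaps the fibers and adhesions use up actin and assembly factors. Either way, what I need most is a second, less adhesive surface.

I'll give half my coverslips 20 µg/mL fibronectin for an hour and leave the rest bare. Parental and knockout cells go on each, making four conditions. I can't skip the parental cells on glass, because without them I couldn't tell an effect of genotype from an effect of surface. Serum and time after plating stay identical throughout.

The knockouts stick badly to glass, so I'll run washes and fixative slowly down the wall of the well. Then I'll stain with phalloidin, count filopodia per cell and work out the knockout's excess over parental for each surface.

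Poor attachment also means I could mistake retraction fibers for filopodia. I'll use the heated stage to film some cells and check that the projections extend away from the edge.

I expect a bigger excess on glass, which would show masking in our clone without telling me the mechanism. In that case I'll recommend keeping both surfaces. If neither gives an excess, I'll try poly-L-lysine, since glass picks up matrix proteins, and any "no" will list the surfaces I tested. If I get a clear excess anywhere, I'll send a "yes" and name the surface.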